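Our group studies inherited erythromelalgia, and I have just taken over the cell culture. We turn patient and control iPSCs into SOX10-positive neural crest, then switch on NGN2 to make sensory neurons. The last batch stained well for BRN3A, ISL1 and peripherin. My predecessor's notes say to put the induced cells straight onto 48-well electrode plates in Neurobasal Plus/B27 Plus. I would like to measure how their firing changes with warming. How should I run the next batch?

The usual approach is to plate straight into Plus, as your predecessor did, and its known flaw is that it gives young NGN2 neurons a more posterior identity without stopping them from firing. That matters for forebrain work, where the remedy is a week in standard Neurobasal with B27 lacking vitamin A. Your cells are sensory neurons derived from neural crest, so there is no forebrain identity to protect. You can follow the notes as written.

Start by making neural crest in your normal way and confirming SOX10. Wash, then apply doxycycline at 2 µg/mL for two days, unless your sensory protocol has an established induction period of its own. Meanwhile, coat the electrodes with PEI.

On plating day, supplement Neurobasal Plus/B27 Plus with your sensory maturation factors, doxycycline, Y-27632 at 10 µM and RO4929097 at 500 nM. Place 30,000 cells in a drop with dilute Matrigel over each electrode field, and top up once they attach. Keep some cells on coverslips too.

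Refresh 70% of that medium after two days. On the fifth day, stop leftover progenitors from overgrowing with a one-hour pulse of mitomycin C at 1 µg/mL. Follow it with a complete change into Plus containing RO4929097 at 100 nM. From the end of the first week, give half changes of Plus at intervals of four to five days.

After a fortnight, stain the coverslips for BRN3A, ISL1 and peripherin again. Abundant peripherin would be a warning in a forebrain culture, but it is exactly what you want here.

Once baseline recordings are stable, run the same temperature steps on patient and control wells together. Healthy sensory neurons can be fairly quiet at rest, so confirm that silent wells respond to a stimulus before excluding them. Compare each well's warm firing rate with its own baseline.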